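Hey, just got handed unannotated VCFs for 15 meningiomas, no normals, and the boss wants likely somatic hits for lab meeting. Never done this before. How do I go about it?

Annotate the VCFs, remove poor calls and common variants, then look at known meningioma drivers first. Without normals you can't prove anything is somatic, but the drivers are distinctive enough for a credible shortlist.

- Check the headers for genome build and caller, and ask whether these are panels or exomes, and frozen or FFPE.

- Split multiallelic sites and normalize with bcftools norm -m -any -f ref.fa, using the matching reference.

- Run Ensembl VEP with current gnomAD exome and genome frequencies and MANE transcripts where available. Check the gnomAD release, since older ones can lack even common coding variants. The web version saves installation if your data rules allow uploads. Otherwise, run it locally with --cache --everything.

- Start with PASS calls having depth of at least 20, five variant reads and a 5% allele fraction. If FILTER contains only dots, the calls may not have been filtered yet.

- Keep protein-altering and splice variants below 0.1% in every major gnomAD population, in both exomes and genomes, and in any local population panel. Keep those with no frequency listed too, but treat a blank as unknown, since it doesn't prove rarity.

- Look for truncating or splice variants in NF2, missense variants in TRAF7, and the hotspots KLF4 K409Q, AKT1 E17K, SMO L412F and W535L, PIK3CA H1047R and POLR2A Q403K. Also check SMARCB1, SMARCE1, BAP1 and the TERT promoter, which needs exempting from your coding filter and is often missed by exomes.

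- Inspect your shortlist in IGV if you can get the BAMs. An identical unfamiliar variant in many samples is usually an artifact or a polymorphism your annotation missed, so look it up in the current gnomAD browser, minding the genome build.

For the meeting, show a gene-by-sample plot (vcf2maf followed by maftools works well), separating likely somatic drivers from uncertain variants. Most other rare calls will be inherited, and allele fraction alone won't distinguish them because meningiomas are often very pure.

Expect NF2 hits in roughly a third to a half, largely separate from the TRAF7, KLF4 and AKT1 cases. A few blanks are normal, since these VCFs usually miss 22q loss and larger deletions. To confirm key hits later, ask whether blood or saliva is obtainable.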